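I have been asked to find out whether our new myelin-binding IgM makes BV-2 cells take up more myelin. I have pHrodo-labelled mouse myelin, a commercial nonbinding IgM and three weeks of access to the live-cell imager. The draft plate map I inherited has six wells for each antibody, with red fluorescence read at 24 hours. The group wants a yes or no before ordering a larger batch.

More myelin than what? The claim is that cells eat more than they would without antibody, and this map never measures that. A control IgM can push the 24-hour signal below vehicle. If it lowered uptake by a quarter, a completely inactive antibody would look about a third better. Adding vehicle wells is therefore my most important change.

1. I will put test IgM (T), control IgM (C) and vehicle (V) on every plate, all with cells and myelin. I need to remove preservatives and match buffers.
2. Spare wells will get both antibodies at 20 and 80 µg/mL.
3. I will include 0.5% serum that has not been heat-inactivated, because enhancement can vanish without complement.
4. I will image every two hours for 24 hours, subtract background and calculate areas under the curves. BV-2 groups may need over ten hours to separate.
5. Within each of at least three independent experiments, I will calculate T/V, C/V and T/C. Then I will estimate confidence intervals from the log ratios across experiments and test each antibody's vehicle-normalized dose slope against zero.

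My answer is yes only if the T/V interval lies above 1. I can call the increase specific if T/C also passes. If T/C passes alone, stimulation is unproven, and C/V will tell me whether suppression explains the gap.

Any enhancement should disappear with unrelated membranes and shrink with Fc blockade. Cytochalasin D can confirm internalization, but it also abolishes basal uptake, so it cannot validate stimulation. I will confirm uptake by measuring CNPase in lysates, keeping both controls and recalculating C/V, since early lysates may show no suppression.

The evidence for suppression comes from one laboratory and one control product, so I cannot assume its size here. If our control departs from vehicle, I will try a second nonbinding IgM.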